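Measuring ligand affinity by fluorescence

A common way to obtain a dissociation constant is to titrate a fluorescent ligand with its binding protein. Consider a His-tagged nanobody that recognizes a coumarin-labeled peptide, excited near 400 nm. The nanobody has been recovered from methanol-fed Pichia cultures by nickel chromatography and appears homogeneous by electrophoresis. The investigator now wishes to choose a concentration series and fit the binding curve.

The titrant must first be examined optically. Electrophoresis does not reveal the yellow pigment that may accompany proteins secreted by this yeast. Its absorbance, centered near 400 nm, would rise with every addition of nanobody, so a buffer blank cannot account for it. Assay interference is not established, but the overlap with the excitation wavelength warrants a scan.

Where pigment is present, strip it from the resin-bound protein with lauryldimethylamine N-oxide (LDAO). High salt, ammonium sulfate precipitation and Triton X-100 leave it in place, while activated carbon can take most of the protein.

1. Load Ni-NTA with medium dialyzed against PBS.
2. Using 20 mM Tris, 150 mM NaCl, pH 8.0 throughout, pass 20 bed volumes containing 20 mM imidazole.
3. **Pass 20 bed volumes containing 1% LDAO, then 30 lacking detergent.**
4. Elute with 300 mM imidazole.

The product should show no measurable absorbance between 350 and 500 nm. The procedure has a narrow evidence base, so verify activity and recovery against a conventional preparation. Quantify residual LDAO if the titration is sensitive to detergent.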